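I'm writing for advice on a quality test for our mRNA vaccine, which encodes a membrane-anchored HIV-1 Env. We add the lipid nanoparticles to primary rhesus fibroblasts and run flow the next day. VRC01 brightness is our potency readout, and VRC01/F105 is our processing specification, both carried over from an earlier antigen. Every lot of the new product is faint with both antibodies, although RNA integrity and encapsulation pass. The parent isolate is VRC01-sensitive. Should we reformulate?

First find out whether your assay can see this antigen. Your potency and processing readouts both depend on access to the CD4 binding site. Glycan shielding can make good Env fail both, even when VRC01 neutralizes the parent isolate.

Restain treated fibroblasts with 2G12 and PGT121, since the antigen may carry only one epitope. If either is bright, delivery works, and that antibody should become your expression marker. If both are faint, check the epitopes on plasmid-expressed antigen before blaming the particles.

Next, titrate PGT151 and PGT145 alongside non-neutralizing F105, b6 and 39F. Express each as a fraction of the marker signal, subtracting mock-treated fluorescence from both. Acceptable lots should show strong PGT151 and weak non-neutralizing binding, with no VRC01 requirement. Strong non-neutralizing binding suggests uncleaved or open protein, while expression with neither is inconclusive.

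Evidence is limited and supplies no universal specifications, so derive yours from cleaved and uncleaved controls in these fibroblasts. Qualify the assay with a matched cleavage-defective construct and a plasma membrane immunoprecipitation showing mostly gp120.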